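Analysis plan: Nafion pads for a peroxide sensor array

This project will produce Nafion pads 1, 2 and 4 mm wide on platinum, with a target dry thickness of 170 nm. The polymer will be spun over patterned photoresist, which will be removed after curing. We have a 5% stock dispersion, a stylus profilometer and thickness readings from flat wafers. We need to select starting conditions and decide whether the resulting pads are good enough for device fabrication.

We will start with resist 15–20 µm thick, about a hundred times the target film, so that each pad can dry isolated in a deep well.

A conventional 1–2 µm layer appears ample only when compared with dry Nafion. Estimated wet thickness equals dry thickness divided by solids volume fraction, which here is 170 nm / 0.003, or nearly 60 µm. Low walls would probably remain covered until late in evaporation, favouring an unbroken film that tears or removes pads. High walls should surface while the dispersion remains mobile.

Coupons carrying all three pad sizes will be processed as follows.

1. We will pattern AZ 4620 and confirm its height by profilometry.
2. We will dilute one part stock with five parts isopropanol to about 0.83%. Alcohol can attack resist, although this mixture has been usable with thick layers.
3. We will spin for 3–10 seconds at 750–1000 rpm.
4. We will cure in a convection oven at 120 °C for 20 minutes to promote bonding, anticipating roughly 60–420 nm.
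5. We will confirm that the baked resist strips, and fix the liftoff solvent, soak time and agitation.
6. We will measure thickness within the pads, since wells may hold more liquid than our flat wafers did, and adjust dilution or spin speed towards 170 nm.
7. We will profile edges for rims and record missing and bridged pads for each size.

If Nafion bridges the walls, we will reduce the amount deposited before considering thinner resist. Device fabrication will begin once even the smallest pads are intact, separate and near the target thickness.

These conditions reflect one laboratory's experience with features of a millimetre or more. The minimum workable resist height is unknown, and thinner layers have not been shown to fail. Any smaller pads will need their own coupon, particularly as their width nears the wall height.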